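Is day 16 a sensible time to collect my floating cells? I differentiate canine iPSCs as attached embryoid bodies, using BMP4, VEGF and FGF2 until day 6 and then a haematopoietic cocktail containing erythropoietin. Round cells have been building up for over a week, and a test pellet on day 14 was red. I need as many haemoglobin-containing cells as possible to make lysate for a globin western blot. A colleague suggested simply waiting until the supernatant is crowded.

Yes, day 16 is reasonable. Waiting causes trouble when the target is CD34+CD45+ progenitors, which appear around days 6–7 in these cultures and can be gone by day 9. You want haemoglobin-containing cells, however, and those are what accumulate later. Floating cells become overwhelmingly erythroid as they build up towards day 18, which fits your red pellet.

Follow your colleague's advice. Collect the supernatant, check viability, then wash and lyse the cells. Make sure your antibody recognises embryonic or fetal-type globins, since these cultures appear to be mainly primitive.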